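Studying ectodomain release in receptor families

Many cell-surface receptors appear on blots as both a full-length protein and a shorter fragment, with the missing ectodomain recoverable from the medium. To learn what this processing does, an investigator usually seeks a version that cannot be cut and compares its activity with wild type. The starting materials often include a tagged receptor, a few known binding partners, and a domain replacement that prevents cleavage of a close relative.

Cleavage resistance must be established separately for each receptor. The Frazzled fibronectin replacement protects Robo1, yet in cultured cells it leaves Robo3 cleavable and abolishes detectable binding to RPTP69d, which boosts surface Robo3. Weak signaling could thus be misread as a need for shedding.

Begin by locating the cut, for example by mass spectrometry, and mutate narrowly around it. At matched expression, keep only variants that lower fragment/(fragment + full-length), release less ectodomain, and still bind ligand and partners. Any partner-driven increase in the surface-to-total ratio must also survive.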